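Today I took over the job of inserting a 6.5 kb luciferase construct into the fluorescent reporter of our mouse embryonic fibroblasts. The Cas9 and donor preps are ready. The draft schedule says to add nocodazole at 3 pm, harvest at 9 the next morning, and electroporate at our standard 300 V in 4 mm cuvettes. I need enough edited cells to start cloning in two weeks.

Edited colonies arise only from cells that take up DNA, survive the pulse and then repair from the donor. Overnight nocodazole helps the last step slightly but makes the pulse far deadlier, so this schedule could kill most of my culture.

I will add the drug, at 0.7 µg/ml, at 6 pm, cutting 18 hours to 15. I will start at 250 V with two 10 ms square pulses 10 seconds apart, and also try 225 and 300 V. Dividing next-day live counts by an equally seeded, arrested, unpulsed count gives survival. The setting with the most live transfected cells wins.

My better bet is untreated cells at 300 V with 70 µg/ml nocodazole in the cuvette, followed by drug-free plating and fresh medium 15–18 hours later. Apparent knock-in could rise about fourfold. That rests on one reporter line, and not every lab sees a benefit, so I will run a DMSO-matched comparison. Around day ten, I will score editing and confirm both junctions by PCR and sequencing.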